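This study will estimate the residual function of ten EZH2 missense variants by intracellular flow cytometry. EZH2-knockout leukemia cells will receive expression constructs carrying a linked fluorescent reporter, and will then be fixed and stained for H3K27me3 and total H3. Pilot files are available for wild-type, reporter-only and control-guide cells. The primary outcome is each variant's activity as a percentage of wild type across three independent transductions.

The lower anchor will be knockout cells expressing catalytically inactive EZH2 Y731F, with numbering verified against the construct's isoform. This arm will be included in every transduction and staining batch.

We will apply one reporter gate corresponding to near-endogenous expression and define R as the median per-cell ratio of H3K27me3 to H3. The outcome for each transduction will be 100 × (R_variant − R_Y731F)/(R_WT − R_Y731F).

Reporter-only cells will not anchor the scale because they can accumulate EZH1, which recedes on re-expression of EZH2 regardless of catalytic function. Their staining may thus include real methylation that is absent from rescued cells. Neither an isotype control nor H3 normalization corrects this, and subtracting it would bias partially active variants downward.

Scores will be interpreted as catalysis only for constructs with normal abundance on immunoblots and normal PRC2 co-immunoprecipitation. Others will be flagged and described relative to reporter-only cells.

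Because the baseline gap has no established general size and EZH1 is not its proven cause, we will report the reporter-only score and EZH1 levels for all arms. Coinciding baselines will be treated as interchangeable.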